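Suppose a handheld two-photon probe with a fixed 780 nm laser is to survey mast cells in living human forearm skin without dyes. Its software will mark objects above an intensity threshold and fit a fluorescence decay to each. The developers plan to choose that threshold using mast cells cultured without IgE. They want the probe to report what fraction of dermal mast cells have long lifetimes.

A cell gets a lifetime only after it has been detected. If the true long-lifetime fraction is f, and long- and short-lifetime cells are detected with probabilities L and S, the expected reported fraction is about

fL / [fL + (1 − f)S].

With both groups present, this equals f only when L equals S. What matters most, then, is whether the dimmer group clears the threshold.

Unsensitized cultures suggest protecting the short-lifetime group, since long-lifetime cells there are about 1.4 times brighter. Yet in living dermis at 760 nm, presumed mast cells with short lifetimes are about 2.5 to 2.7 times brighter. L may therefore fall below S, although actual losses aren't established. This unexplained reversal holds in type II–III forearm skin, but a new probe and wavelength need their own pilot.

1. Match power safely to depth. Reference settings at 760 nm are 40–50 mW in dermis, 6.8-second frames, 410–680 nm detection and 7×7 binning. Cultures and sections take only 3–5 mW.
2. Find granular cells about 10 µm wide near capillary loops, 80–120 µm deep, including faint objects in gaps in the collagen second-harmonic image.
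3. Fit two exponentials and calculate the mean lifetime, (a₁τ₁ + a₂τ₂)/(a₁ + a₂), from the amplitudes a and lifetimes τ. Start with groups above 1,000 ps and below 800 ps, then check your distribution.
4. Compare binned photon counts at matched depth and power. Every detected cell necessarily passes the threshold, so ask whether the dimmer group's counts extend down to it or to background.
5. If so, try longer exposure, more binning or a lower threshold at fixed, safe power. None is proven to recover mast cells, and longer exposure requires a separate safety check.
6. Check new objects' size, shape, granularity and lifetime, since elastin, dendritic cells or macrophages could inflate the long-lifetime count.

Keep the settings if even the faintest cells comfortably clear threshold and background. Otherwise, adjust for the dimmer group and report any shifting fraction as dependent on the settings.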